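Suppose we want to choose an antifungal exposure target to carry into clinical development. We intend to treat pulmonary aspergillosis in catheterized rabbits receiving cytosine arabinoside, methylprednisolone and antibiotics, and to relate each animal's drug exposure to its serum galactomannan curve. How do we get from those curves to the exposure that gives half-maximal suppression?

Some such rabbits read above 3 before inoculation and stay flat, perhaps up to a third on informal evidence. Write a flat trace as G(t) = B, where B is baseline. Used raw, it suggests failure at any exposure. Subtraction gives G(t) − B = 0, suggesting complete suppression. Either distorts the target.

So B must be negative for galactomannan beforehand. Since the signal's origin is unresolved, test on arrival and after preparation, and inoculate only after reading a negative result. If high baselines surface later, keep those animals' pharmacokinetics and estimate the target without their galactomannan.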